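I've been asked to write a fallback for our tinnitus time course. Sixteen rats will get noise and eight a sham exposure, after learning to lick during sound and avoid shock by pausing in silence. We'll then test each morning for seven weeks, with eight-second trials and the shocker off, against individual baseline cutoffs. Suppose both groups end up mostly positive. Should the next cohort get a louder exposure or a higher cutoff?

Neither change would explain positive shams, so I should ask what else happens to both groups. They both lose the consequence that maintains the behavior I'm measuring.

Training doesn't fix a habit permanently. When a punished act stops being punished, it creeps back, and each harmless attempt encourages another. Here the act is licking in silence, and its return looks exactly like my sign of tinnitus. I should expect false positives, possibly from the first test. Louder noise would damage more hearing without steadying the shams, and a higher cutoff would be chasing a moving level.

The thing to change is the shocker, which should stay on. I can see why we meant to switch it off, since punishment might teach a rat to treat its tinnitus as silence. But in this task, tinnitus-like licking can persist under limited shock while shams stay below about one lick per silent trial. Some apparent recoveries might still be relearning.

I'll propose this for the first cohort too. Each rat keeps its training current, the lowest one-second shock that breaks spout contact. The first two seconds of silence stay free, no more than half of silent licks are punished, and shocks stop at two per preceding band or ten per session. Those settings will hold for both groups from baseline through week seven.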